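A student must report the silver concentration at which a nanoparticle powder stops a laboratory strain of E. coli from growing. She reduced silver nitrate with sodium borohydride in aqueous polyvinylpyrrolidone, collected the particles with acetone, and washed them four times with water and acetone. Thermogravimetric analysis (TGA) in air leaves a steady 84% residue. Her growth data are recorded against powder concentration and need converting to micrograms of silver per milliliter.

The conversion factor follows from tracing what reaches the pan. Borohydride becomes sodium borate, which acetone can precipitate with the particles at every wash. A gram of powder thus holds silver of mass w, hydrated borate of mass b, and polymer.

Heating removes polymer and water. If the salt is tincalconite, 69% of its mass stays, so the residue fraction is

R = w + 0.69b.

Hence 0.84 is only an upper bound on w. A second equation comes from Rietveld refinement of an X-ray diffraction pattern, which gives silver and tincalconite weight fractions S and T. Substituting b = wT/S yields

w = R × S / (S + 0.69T).

If salt were a fifth of the crystalline material, w would be about 0.72, and using 0.84 would make the silver seem less potent than it is.

This estimate misses amorphous borate, and silver's X-ray absorption can bias S downward. For the reported value, she should digest weighed powder in nitric acid, measure w by atomic absorption, and multiply each powder concentration by it.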